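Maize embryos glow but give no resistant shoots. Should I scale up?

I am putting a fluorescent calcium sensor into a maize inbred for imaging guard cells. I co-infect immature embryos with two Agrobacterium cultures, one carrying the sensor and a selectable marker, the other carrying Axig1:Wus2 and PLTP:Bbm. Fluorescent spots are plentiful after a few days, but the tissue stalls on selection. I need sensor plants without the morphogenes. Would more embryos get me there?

Bright spots without shoots arise when cells receive DNA but never become embryogenic. Your sensor-only cells rely on WUS made next door, and weak Axig1, adequate in single-vector transformation, probably supplies too little. More embryos would repeat that shortage.

Switch to a morphogene vector with strong PLTP driving Wus2 as well as Bbm. Co-infect, select for the sensor construct, and keep plants that are PCR-positive for the sensor and negative for both morphogenes. This diagnosis is likely but unproven, so test both promoters in a small batch and score sensor-bearing shoots.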